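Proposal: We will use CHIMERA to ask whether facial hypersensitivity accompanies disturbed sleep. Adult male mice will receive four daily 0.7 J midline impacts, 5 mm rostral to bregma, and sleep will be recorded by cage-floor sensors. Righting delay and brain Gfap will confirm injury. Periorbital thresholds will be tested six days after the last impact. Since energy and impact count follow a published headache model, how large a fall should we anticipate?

Review: Readers may fear that sleep electrodes would themselves make the head tender, but floor sensors need no implants.

What troubles me is that the dose is specified to match a precedent, and both checks report only that some injury occurred. Broad indicators can respond to a stimulus at several locations, even when the outcome of interest follows from only some of them. They then confirm the procedure whether or not it has done the intended job.

Your mice will probably right slowly and show raised glial expression, yet have little measurable allodynia. Any sleep disturbance might then be attributed to a sensitization that you had never induced, or declared unrelated to it without a fair test.

I would anticipate near-sham thresholds as written. Placement within a few millimeters matters in this model: over bregma, expect a fall approaching a gram, but at your site expect very little, with essentially the same righting delay. These expectations come from one laboratory, and they don't exclude spontaneous pain or changes on other days.

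Move the target to bregma, set the head by external landmarks, and verify the contact point with piston ink. Run a pilot against shams before committing to the sleep recordings. For confirmation of the phenotype, add grimace scoring around day five and trigeminal Egr1 around day seven, since righting and Gfap cannot supply it.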